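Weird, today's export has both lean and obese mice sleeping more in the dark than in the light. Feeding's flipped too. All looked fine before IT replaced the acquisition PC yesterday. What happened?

The new PC's clock or light schedule is almost certainly wrong, so the export is swapping the light and dark labels. Mice would not reverse both sleep and feeding in a day.

Check the PC for an AM/PM error or wrong time zone, then check whether the software's lights-on time has reverted to a default. If both are right and the PC controls the lights, confirm that the cages really are lit when they should be.

Save a copy of the raw data and note the exact offset before correcting anything. A labeling error only needs shifted timestamps or reassigned phases. If the lighting actually changed, exclude that period and allow about a week on the normal schedule. Ask IT to disable automatic sleep and restarts too.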